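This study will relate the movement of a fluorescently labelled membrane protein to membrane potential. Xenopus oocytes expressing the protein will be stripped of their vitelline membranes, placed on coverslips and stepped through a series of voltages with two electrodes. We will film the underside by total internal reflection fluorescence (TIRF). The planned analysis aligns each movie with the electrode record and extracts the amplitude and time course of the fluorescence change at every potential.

Only oocytes resting on a hydrated, conductive polymer cushion will enter the analysis. Membrane sealed against glass charges slowly, whatever the electrodes report, and albumin reduces sticking without opening enough space for current. We will therefore treat clean coverslips for 30 minutes with polyethylenimine (molecular weight about 750,000, roughly 8.6 mg/mL in saline), rinse extensively and keep them wet. Although positively charged, it maintains a saline gap within the roughly 100 nm evanescent field. Submillisecond clamping is unproven, so we will check underside charging with the voltage dye di-8-ANEPPS before fitting.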